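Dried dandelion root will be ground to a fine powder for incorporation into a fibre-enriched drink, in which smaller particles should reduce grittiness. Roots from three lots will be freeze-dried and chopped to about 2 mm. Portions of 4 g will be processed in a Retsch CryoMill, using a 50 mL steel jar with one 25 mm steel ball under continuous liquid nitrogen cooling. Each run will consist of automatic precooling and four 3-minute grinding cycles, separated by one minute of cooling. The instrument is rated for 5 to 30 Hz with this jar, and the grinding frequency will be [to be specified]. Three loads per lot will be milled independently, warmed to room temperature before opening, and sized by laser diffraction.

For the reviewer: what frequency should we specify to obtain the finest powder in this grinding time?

In a mixer mill, raising the frequency makes the ball strike both more often and harder. The stroke is fixed, so ball speed rises roughly in proportion to frequency, and energy per impact roughly with its square. Going from 25 to 30 Hz should therefore deliver something like 70 percent more power during the same twelve minutes. Particle size will not fall in proportion, because small fragments are harder to break, but diminishing returns would still leave the faster setting ahead. A lower setting wins only if something makes the powder coarser at high speed.

Heat is the most plausible cause. Dandelion root is rich in inulin and sugars, which can soften and cake when warm or damp. Here, however, the root is freeze-dried, precooled and ground under continuous liquid nitrogen cooling, with pauses between short cycles. It should stay far below its softening temperature and remain brittle. Warming the jar before opening also removes the main opportunity for condensation to clump the product.

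The ball could in principle stop grinding effectively, as happens when a tumbling mill turns fast enough to pin its balls against the wall. This jar oscillates and throws the ball from end to end, so that limit does not apply. Nor is much cushioning likely, since 4 g of chopped root leaves a 25 mm ball room to travel in a 50 mL jar, and 2 mm pieces are a suitable feed.

Very fine particles can also be pressed back into aggregates during prolonged milling. The design cannot exclude this entirely, but twelve minutes is a modest treatment for fibrous plant tissue. I would expect the coarse fragments responsible for grittiness still to be breaking down, or at worst to have levelled off. Three independent loads from each lot will show how reproducible the resulting size is.

I am fairly confident that the top of the rated range will give the finest powder, although its advantage over 25 Hz may be small. Specify 30 Hz and proceed with the protocol as written.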